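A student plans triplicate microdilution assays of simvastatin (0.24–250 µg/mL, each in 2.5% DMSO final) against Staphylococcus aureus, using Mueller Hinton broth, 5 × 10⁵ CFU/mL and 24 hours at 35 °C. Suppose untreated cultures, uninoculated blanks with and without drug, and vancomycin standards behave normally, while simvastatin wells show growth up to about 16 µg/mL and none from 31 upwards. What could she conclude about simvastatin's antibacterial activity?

Let's start with what we see in a well. Turbidity reports light scattered by bacteria, so a clear well means that the inoculum failed to reach visible density. If simvastatin were inactive, we would expect growth across the whole series, unless something else were suppressing it.

Could that be the DMSO? We have 2.5% in every simvastatin well, including those that grow at 0.24–16 µg/mL, so the lowest doses effectively show that the solvent permits growth. S. aureus generally needs several times that concentration for complete inhibition, and a constant amount cannot by itself create a cutoff along the dilution series. It might modestly shift susceptibility, which is a reason to state it with the result.

We should also consider precipitation, since simvastatin is poorly soluble in water. Particles would add turbidity and mimic growth, whereas our high-dose wells show none and the drug blanks are normal. That cannot explain the pattern either.

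So we can conclude that simvastatin inhibits this strain in vitro, with an MIC of about 31 µg/mL in Mueller Hinton broth containing 2.5% DMSO at 24 hours. The twofold steps place the threshold between about 16 and 31 µg/mL. This is real but modest activity, compared with a typical vancomycin MIC near 1 µg/mL. She would need viable counts to claim killing, and the concentration is roughly a thousand times or more above plasma levels from ordinary dosing, so it does not imply systemic efficacy.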